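How do you know that a biological switch is really off?

Its record elsewhere is no proof. Move a tetracycline-responsive gene cassette from E. coli to Pseudomonas putida, and it may be almost fully on before any inducer is added. The new host possibly makes insufficient repressor.

Nor is its design. A plant hormone receptor altered to detect a different compound can still be triggered weakly by high doses of the hormone, probably because some binding survives. Two supposedly separate controls then overlap. Both tools retain an activity that their users have written off.

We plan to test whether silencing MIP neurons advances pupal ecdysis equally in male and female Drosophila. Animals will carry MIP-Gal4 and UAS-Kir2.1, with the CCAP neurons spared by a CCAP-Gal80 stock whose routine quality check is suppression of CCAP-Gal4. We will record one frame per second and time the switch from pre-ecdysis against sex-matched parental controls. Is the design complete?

Here too, silence is inferred from a label and from performance in another setting.

| Tool | Grounds for trust | Actual challenge |
|---|---|---|
| Gene cassette | It is tight in E. coli | A different host |
| Altered receptor | It was built for another compound | Abundant hormone |
| CCAP-Gal80 | It bears the right name and blocks CCAP-Gal4 | A different driver |

Any Gal4 that escapes would produce Kir2.1 in neurons needed for the switch. The expected, though unmeasured, bias is toward lateness, which could conceal part of the advance in either sex.

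The design needs a different line. CCAP-Gal80 leaves residual MIP-Gal4 activity in the ecdysis-critical cells of abdominal neuromeres 1–4, and promoters from their co-expressed bursicon genes do better. Use Burs-Gal80 or Pburs-Gal80, accepting that neuromeres 8–9 should go unprotected. Replace the quality check with MIP-Gal4 driving UAS-mCD8-GFP, stained in both sexes at the stage to be scored. Require CCAP without GFP in the spared cells of all four segments, and GFP in the targets, then run the timing with a no-Gal80 group added.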